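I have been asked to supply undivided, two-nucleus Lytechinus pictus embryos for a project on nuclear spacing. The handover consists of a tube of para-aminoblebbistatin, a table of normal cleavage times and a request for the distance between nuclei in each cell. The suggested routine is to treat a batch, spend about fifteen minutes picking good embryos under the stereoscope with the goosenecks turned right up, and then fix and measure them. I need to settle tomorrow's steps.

The picking is what worries me. I think of this compound as photostable, but in Strongylocentrotus purpuratus just 5–7 minutes of strong white fiber-optic light can restart cleavage with no washout. Fifteen minutes of sorting might turn my chosen cells into furrowing or two-cell embryos, and I would be measuring nuclei in the wrong kind of cell. I will fix first and sort afterward.

First, I will make 100 µM drug in calcium-free seawater, vortexing hard as the stock goes in. I will not economize with 50 µM, which allows considerable furrowing.

Second, I will work out when to add it. The guide is about an hour before cleavage for purple urchins at 10–15°C, which I will adjust using my table.

Third, I will wrap the treated dish in foil and park it away from the microscopes. Siblings in solvent alone will tell me when cleavage happens.

Fourth, I will look for two nuclei in disposable 200–300 µL samples, using brief, dim transmitted light. Some elongation or a faint waist is acceptable. The nuclear cycle runs late but keeps going, so I cannot leave the batch indefinitely.

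Fifth, I will fix the covered culture with the room lights low. After that I can sort under the goosenecks at leisure and measure the distances.

I also want to know whether live picking could ever work. The release has only been described qualitatively, in a different species, and inactivation of the drug is an inference. Once controls have divided, I will photograph spare arrested embryos, expose small samples for several durations, including 5–7 and fifteen minutes, and photograph them again. I will track water temperature and keep dark treated siblings matched to it, since lamp heat might contribute. Separate counts of furrows and complete divisions should show how much viewing, if any, my setup tolerates.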